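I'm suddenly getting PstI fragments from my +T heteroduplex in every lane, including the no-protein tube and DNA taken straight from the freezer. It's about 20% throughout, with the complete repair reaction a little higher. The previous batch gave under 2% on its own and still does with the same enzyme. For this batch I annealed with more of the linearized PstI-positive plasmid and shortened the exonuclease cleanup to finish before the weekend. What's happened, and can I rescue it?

You've almost certainly carried over linear PstI-positive plasmid. You added more and gave the exonuclease less time to remove it, and that homoduplex cuts without any repair. The clean old batch clears the enzyme, and the slight increase in the complete reaction is probably real repair on top.

To confirm, run both batches undigested beside the linearized plasmid. Look for a linear band in the new one, below the nicked circle, that disappears with PstI.

It should be rescuable. Treat a small portion with Exonuclease V (RecBCD) or Plasmid-Safe DNase, which degrade linear DNA and spare nicked circles. Use the supplied buffer with fresh 1 mM ATP at 37°C, sampling at one hour and at your original full incubation time. Avoid T5 exonuclease and Exonuclease III, which attack nicks. Once the linear band is gone, treat the rest, heat inactivate, purify and remeasure the concentration. Check that background is back under about 2% before using it.

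If cleavable DNA persists, gel purify the nicked circle without UV exposure. If the purified circles still cut, you have circular homoduplex, perhaps from incomplete linearization, and I'd remake the batch with fully cut plasmid at your original ratio.

Repeat the affected assays rather than subtracting 20%, because linear DNA can also tie up your repair proteins.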